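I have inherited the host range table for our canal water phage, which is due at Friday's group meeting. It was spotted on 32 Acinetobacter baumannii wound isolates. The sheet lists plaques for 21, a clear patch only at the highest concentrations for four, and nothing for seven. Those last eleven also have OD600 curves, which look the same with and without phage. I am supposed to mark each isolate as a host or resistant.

I can't call those eleven resistant yet. Phages can multiply in broth without plaquing on that strain or denting its growth curve, so I need to look for progeny. I'll shake each isolate with 10^4 PFU/ml in triplicate for three days, transferring 1:100 daily, then titre filtrates on an isolate that gives good plaques. Two transfers reduce mere carryover to about 1 PFU/ml. Titres well above that mean replication, provided the final phage-only and bacteria-only controls are blank and a known host amplifies it. Friday's table will say "unresolved".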